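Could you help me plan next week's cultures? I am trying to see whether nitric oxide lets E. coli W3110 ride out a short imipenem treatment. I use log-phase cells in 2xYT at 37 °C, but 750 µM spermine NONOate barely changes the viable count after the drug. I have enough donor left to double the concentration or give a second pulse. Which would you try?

Keep your dose and change the medium first. In 2xYT, cells probably retain enough proton motive force under nitric oxide for imipenem to kill them.

Grow and treat cultures in 2xYT and minimal 0.4% glucose side by side, with untreated, donor, drug and combined arms. Add the uncoupler CCCP, near 50 µM and nonlethal alone, as your positive control for protection. Fifteen minutes after adding donor, check potential with 1 µM DiSC3(5), which brightens upon depolarization. Stronger depolarization and protection in glucose implicate the medium. If only CCCP protects, then examine dose, donor decay and detoxification.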